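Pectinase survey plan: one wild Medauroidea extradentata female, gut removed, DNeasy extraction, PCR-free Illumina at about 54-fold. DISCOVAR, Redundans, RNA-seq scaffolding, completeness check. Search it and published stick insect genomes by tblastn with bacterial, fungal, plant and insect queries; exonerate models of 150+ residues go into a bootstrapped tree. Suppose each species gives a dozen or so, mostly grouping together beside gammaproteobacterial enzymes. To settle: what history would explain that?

My first question is whether these genes belong to the insects, since bacterial DNA assembled alongside the host's would also fall beside gammaproteobacterial enzymes. Removing the gut eliminates the main source, although surface bacteria and tissue symbionts could remain. The published genomes came from different preparations, so I cannot assume they are equally clean, and a shared contaminant would not cancel in the comparison.

To explain this pattern, however, contamination would have to supply about a dozen related pectinases to every independently prepared assembly, with most closer to those from other stick insects than to sampled bacterial enzymes. Incidental bacteria should give patchy counts and sequences scattered among bacterial relatives. A shared symbiont could produce a cluster, but it would need an unusually expanded pectinase family and would have to turn up in a gutless sample too. I find that unlikely. The planned data can readily confirm residence through host-like coverage, insect genes on the same scaffolds and, where present, spliced introns.

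The assemblies also differ in heterozygosity and contiguity. Alleles from a wild female can appear as separate genes, Redundans can collapse similar copies, and the 150-residue cutoff can lose fragments or admit two pieces of one gene. These errors could shift counts by several and imitate recent gains or losses. They would not create a bacterial affinity or a diverse family shared across species, so they limit the fine detail only.

I would read the result as horizontal transfer of a pectinase gene from a gammaproteobacterium, plausibly a gut associate, into a common ancestor of the sampled stick insects, followed by duplication and vertical inheritance with some losses. A well-supported single clade favours one main acquisition, although it cannot exclude several from closely related donors. Subclades containing multiple species would mark duplications before those species split, while species-specific clusters would suggest later ones. The few sequences outside the main group need individual checks before being counted as additional transfers.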